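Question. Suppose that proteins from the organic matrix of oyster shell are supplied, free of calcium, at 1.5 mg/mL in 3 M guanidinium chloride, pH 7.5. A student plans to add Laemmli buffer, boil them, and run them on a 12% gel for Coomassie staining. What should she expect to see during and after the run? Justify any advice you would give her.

Model answer. The sample carries an additive that is insoluble in combination with part of the analytical system. In such cases a deposit shows that something has left solution, but it does not show how much of the analyte went with it. Material that has already migrated beyond the deposit may still separate.

She should expect precipitate in the wells, because guanidinium brings down dodecyl sulfate, and the salt will also disturb stacking. Discarding the gel at this point would underestimate what it can deliver. Usable lanes are obtainable from nuclear extracts at this concentration, probably because enough detergent-coated protein enters the gel early. Shell proteins may behave likewise, but she should run a known mixture with and without guanidinium, several lanes apart, to reveal losses or altered mobility.

Samples in about 3 M guanidinium can give distinct, stainable bands without cleanup, provided the run is handled for it. She should keep every sample at that same concentration, add one volume of 5× buffer to four of sample, boil and load promptly. She should run at 80 V until the precipitate has appeared and the dye front is inside the stacking gel, since flushing sooner risks washing out the sample. With the power off, she should then flush the wells and renew the buffer in the gel compartment before completing the run.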